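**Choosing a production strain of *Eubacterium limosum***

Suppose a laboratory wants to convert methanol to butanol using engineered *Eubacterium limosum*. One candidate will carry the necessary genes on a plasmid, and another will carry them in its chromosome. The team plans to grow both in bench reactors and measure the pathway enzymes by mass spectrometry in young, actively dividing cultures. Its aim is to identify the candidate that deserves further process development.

An enzyme measurement describes a culture at the moment of harvest, whereas final titer reflects the whole run. The two can disagree. In gas-fed, pH-controlled *Clostridium ljungdahlii* cultures carrying the Hex#15 butanol and hexanol pathway, plasmid expression falls with culture age while integrated expression rises. Initially similar totals can end almost threefold apart. A different host and feedstock need not behave this way, but the early ranking should be checked before anyone relies on it.

First locate each candidate's plateau in a pilot run. Then grow parallel triplicates with the same feed, gassing and pH regime. Give equal antibiotic exposure wherever both strains are resistant, since otherwise the treatment is confounded with gene location. Collect cells in early exponential phase and again at the onset of each strain's stationary phase. Quantify the enzymes against peptide standards, and divide late abundance by early abundance to see how expression changes.

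A strain with declining expression can still produce well. The candidate to develop is therefore the one with more butanol once production has leveled off.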